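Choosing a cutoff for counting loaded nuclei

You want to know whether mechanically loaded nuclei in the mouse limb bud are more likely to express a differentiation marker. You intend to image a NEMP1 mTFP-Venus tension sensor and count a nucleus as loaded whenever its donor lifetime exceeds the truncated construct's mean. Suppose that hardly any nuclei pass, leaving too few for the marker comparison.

Diagnosis: The cutoff assumes that truncation marks zero force. Although truncated controls usually have the shorter lifetime, this NEMP1 sensor reads shorter than its control in mouse limb bud and drops further on relaxation. An almost empty "loaded" class therefore shows neither slack nuclei nor a failed sensor.

Procedure:

1. Acquire sensor, truncated and donor-only embryos with the same settings. A lifetime below the donor-only value demonstrates FRET.
2. Compare construct means. Distribution width is no guide, since a working sensor and its control can scatter equally.
3. Check that the control localises like the sensor and is stable across the areas being scored.
4. Roller-culture both constructs for 1 h with 5 µM Y-27632 or vehicle. Expect only the sensor to shorten, which establishes force dependence. No response, or an equal shift in both, would not support a tension reading.

Resolution: Remove the cutoff. Relate marker expression to lifetime as a continuous variable among full-length sensor nuclei, and describe any association in terms of relative tension.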